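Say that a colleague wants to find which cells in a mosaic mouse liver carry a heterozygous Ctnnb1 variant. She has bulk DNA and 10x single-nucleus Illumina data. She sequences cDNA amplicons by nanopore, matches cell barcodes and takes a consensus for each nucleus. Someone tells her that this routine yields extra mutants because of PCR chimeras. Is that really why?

Chimeras are only one possible cause. Severalfold overcalling can occur with MTOR in human cortical dysplasia, which is reason to check her liver calls.

She should build a second, strict set, requiring each UMI to appear in the Illumina Ctnnb1 data. Both mutant fractions should be near 2 × VAF × mean(1 − 0.5^n), assuming equal allele expression, where VAF is the bulk allele fraction and n counts each genotyped nucleus's UMIs at the site. If either is severalfold higher, she should tighten read and UMI thresholds. She can then identify carrier types from the strict calls.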